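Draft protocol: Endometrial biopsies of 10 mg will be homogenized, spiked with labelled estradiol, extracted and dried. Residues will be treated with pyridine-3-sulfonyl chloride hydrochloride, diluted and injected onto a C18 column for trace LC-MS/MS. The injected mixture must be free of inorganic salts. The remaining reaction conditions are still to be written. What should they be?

Comments: The salt restriction forces a substitute for the standard buffer. Substitutes that work in one reaction can underperform in the next, so reputation is a poor basis for choosing.

DMAP, the natural guess, works with an activated aryl fluoride but gives only about 40% of carbonate's yield with this reagent, possibly through weaker deprotonation. Estradiol-poor biopsies would become unmeasurable. Quinuclidine matches carbonate, though the evidence comes from one laboratory.

1. Add quinuclidine free base in acetonitrile, enough for the HCl released plus one extra equivalent for the hydrochloride.
2. Start at 60 °C for 15 minutes, then vary time and base concentration until the signal plateaus.
3. Derivatize equal estradiol amounts with carbonate, desalt both sets alike, and aim for equal absolute areas, since internal standard ratios hide losses.
4. Divert the base to waste, and determine the quantification limit in tissue extract.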